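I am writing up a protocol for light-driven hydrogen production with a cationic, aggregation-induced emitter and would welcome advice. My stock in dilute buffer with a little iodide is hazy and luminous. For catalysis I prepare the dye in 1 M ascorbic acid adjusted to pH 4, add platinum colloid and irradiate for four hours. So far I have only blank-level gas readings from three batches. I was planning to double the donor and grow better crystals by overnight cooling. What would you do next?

I would hold off on both changes. Your hazy stock shows that the dye assembles in that buffer, but says little about the reaction mixture. The identity of the anion can count for more than total salt. A large excess of ascorbate probably displaces the iodide and frees the dye molecules, which then waste their excitation in motion. More donor could make this worse.

First, make up the dye in the exact donor solution and add increasing amounts of sodium iodide, measuring fluorescence quantum yield each time. Choose the concentration at which the rise flattens, and look for particles under a microscope. Dilute buffer may need less than 1 mM, while molar ascorbate may need tens of millimolar. Iodide is charge-diffuse and becomes part of the aggregate, so ordinary sodium chloride is a poor replacement. Fear of poisoning platinum is no reason to omit it.

Second, set up the reaction with 0.1 mM dye in your 1 M donor at pH 4. Introduce 3 nm platinum nanoparticles to about 8 µM platinum. Follow with 25 µL of 1 M sodium iodide for each millilitre of final volume, adjusting this to your titration. Flush with nitrogen and stir under 100 mW/cm² of white light.

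Third, let the aggregates form at once, and give every batch the same temperature history. Overnight cooling from a hot solution grows larger, better-ordered crystals, but you could lose about nine tenths of the hydrogen, probably in part through lost surface area. They may still look bright, so judge them by gas output.

Fourth, irradiate a companion vial that receives water in place of iodide. Also filter a finished reaction and assay the solid and filtrate separately. Only the assembled sample and the recovered solid should be active.

The dose and the cost of annealing are known from a single dye family with few replicates. Run a small annealed batch alongside if you want to check yours.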